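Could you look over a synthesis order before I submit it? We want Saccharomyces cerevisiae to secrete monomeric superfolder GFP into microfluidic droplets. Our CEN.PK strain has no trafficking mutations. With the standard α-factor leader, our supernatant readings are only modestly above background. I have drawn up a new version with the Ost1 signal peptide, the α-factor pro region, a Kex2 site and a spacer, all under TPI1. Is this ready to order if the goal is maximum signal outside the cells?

Change the order so that your lead construct is Ost1 followed immediately by mature GFP, with signal peptidase cleavage preserved. Leave out the other three leader elements, and keep your drawing as a comparator.

The standard leader sends GFP into the ER after translation, and the pro region's chief contribution is to make that entry work. Ost1 feeds the chain in during translation and needs no such help. Your hybrid would exit the ER sooner, but it would also suffer more vacuolar diversion by the sorting receptor Vps10. Expect it to secrete less, perhaps severalfold less.

When the DNA arrives, make single-copy integrants and run immunoblots of medium and cell extracts. Do this even if the droplets look bright, because leader rankings have not been consistent across labs. Compare at the expression level you will really use, as very heavy expression might give the pro region a role. Check that the product has the mature size, or measure its mass. Bypassing Kex2 and Ste13 generally gives a more uniform protein.

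If the signal is still low, use the microscope before redesigning. Diffuse cytosolic fluorescence tells you that ER entry is failing. Fluorescence within FM 4-64-stained vacuoles tells you that product is being diverted. Do not put the pro region back merely because you can see the ER, since a strain with an ER pool can outsecrete one without.

For vacuolar loss, delete domain 1 of Vps10 if you are free to alter the host. Expect roughly a doubling or a little more for the direct fusion, and verify that carboxypeptidase Y does not leak out. At equal synthesis, the share previously lost is about 1 − 1/F, where F is the fold gain, so a doubling means half.

Reopen the decision if the project changes. Both Ost1 designs serve this GFP well in Pichia pastoris. Another cargo, even mRuby2, may favour another leader, so assess yield and cleavage with Ost1 alone, the hybrid and the full α-factor leader.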